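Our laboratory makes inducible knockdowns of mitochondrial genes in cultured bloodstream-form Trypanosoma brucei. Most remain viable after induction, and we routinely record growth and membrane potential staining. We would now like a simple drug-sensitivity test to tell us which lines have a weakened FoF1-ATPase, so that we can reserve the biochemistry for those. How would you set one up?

Use carboxyatractyloside to inhibit the ADP/ATP carrier, on which the ATPase depends for substrate. Strong knockdowns can become at least ten times more sensitive, whereas the obvious choice, oligomycin, shifts only around twofold and can miss milder defects. As the evidence is narrow, pilot both on a known subunit knockdown. Induce for roughly four days, titrate across four orders of magnitude toward millimolar doses, and read resazurin. Flag lines whose uninduced-to-induced EC50 ratio exceeds parental variation. Carrier or ATP-supply defects can also score, so follow up with native gels and carrier blots.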